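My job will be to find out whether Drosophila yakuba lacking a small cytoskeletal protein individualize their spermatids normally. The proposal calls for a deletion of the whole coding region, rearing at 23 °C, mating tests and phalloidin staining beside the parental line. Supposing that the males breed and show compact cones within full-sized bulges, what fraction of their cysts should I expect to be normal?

Residual protein would be the standard explanation for a mild phenotype, but with the coding region gone I can drop that.

What bothers me is predicting an outcome from activity partway along the route to it. Everything upstream can look vigorous when the fault lies further on. I remember that worms lacking rskn-1 show extra activated MPK-1 kinase in part of the gonad, yet behave genetically as though signalling were reduced, possibly because the missing protein helps to relay the signal.

My cones would be like that kinase stain, showing activity with no assurance of effect. Breeding would tell me only that some cysts finish. If I answer "nearly all", any serious error will be on the optimistic side, and I may discard a real function for this gene.

So I can't give a fraction yet. In D. melanogaster, a fertile mutant with coordinated cones and large bulges can fail completely in roughly half its cysts. That rests on little evidence, and for yakuba it is only grounds for looking. I'll request electron microscopy on several young adults per line, using the parent to set my criteria for maturity and to see how often they admit unfinished cysts. For each mature cyst I'll note whether every spermatid has its own membrane and, in a separate column, whether excess cytoplasm remains.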